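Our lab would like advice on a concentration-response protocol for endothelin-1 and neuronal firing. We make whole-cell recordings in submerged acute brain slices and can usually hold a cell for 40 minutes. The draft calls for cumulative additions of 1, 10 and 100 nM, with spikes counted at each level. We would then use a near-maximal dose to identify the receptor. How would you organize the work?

Spike counts from a slice depend on both the neuron and its mechanical contact with your electrode. Around that neuron run blood vessels that can still contract, and endothelin-1 is a very potent constrictor. At 1 nM and higher, it can narrow them, unsettle the recording and extinguish action potentials, probably through tissue movement. All three of your doses lie in that range, so the plateau of your curve could simply mark recording failure.

Build the protocol around the highest dose that the vessels tolerate.

1. Prepare a 100 nM intermediate by serial dilution. Make pilot baths of 50, 100 and 200 pM with 25, 50 and 100 µL per 50 mL.
2. Replace cumulative additions with one dose per fresh slice. Photograph a large vessel close to the electrode at baseline and during perfusion. Any narrowing or displacement calls for less peptide.
3. Select the top dose that leaves vessels as they were and keeps series resistance within 15% of its starting value for 30 minutes. This will probably be around 200 pM. Stay there even if the response is modest.
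4. Deliver 500 ms current steps from 0 to 500 pA to measure firing frequency and threshold current, interleaving vehicle recordings of equal length. Confirm that enough current still produces spikes.
5. Identify the receptor at this same dose, using BQ-788 for ETB and BQ-123 for ETA, or a knockdown. Run each antagonist without peptide too, as BQ-788 alone can increase firing.

Controls cannot rescue the original doses. Vehicle causes no constriction, and antagonists act on vascular receptors as well as neuronal ones.

Treat 200 pM as a provisional guide from mouse amygdala, to be confirmed by your imaging. Little is known between that level and 1 nM, and the ETB-dependent reduction in amygdala firing may not carry over to your region.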